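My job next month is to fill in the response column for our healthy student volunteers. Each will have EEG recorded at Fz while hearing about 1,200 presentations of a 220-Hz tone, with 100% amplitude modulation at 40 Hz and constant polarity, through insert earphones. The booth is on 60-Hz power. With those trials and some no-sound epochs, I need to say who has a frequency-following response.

What is actually in this sound? It has energy at 180, 220 and 260 Hz. If I search only at 220, I will miss the occasional healthy person who passes only at 260. The evidence for that is thin, but it concerns exactly this stimulus. I still need 220, which is detected more often. I must drop 180 because it is the third mains harmonic, and the 40-Hz envelope belongs in another analysis.

So I will average each student's waveforms, compute the spectrum and apply one peak test within ±2 Hz of both 220 and 260. Two chances to pass also means two chances for noise. I will run that either-frequency rule on separate, matched no-sound epochs and make it stricter if it exceeds our intended false-positive rate. I also need to book a clamped-tube run and discount any peak that survives it.

Either frequency will earn a "detected," with the frequency alongside. Students with neither will get "not detected" once I have reviewed their noise and trial counts.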